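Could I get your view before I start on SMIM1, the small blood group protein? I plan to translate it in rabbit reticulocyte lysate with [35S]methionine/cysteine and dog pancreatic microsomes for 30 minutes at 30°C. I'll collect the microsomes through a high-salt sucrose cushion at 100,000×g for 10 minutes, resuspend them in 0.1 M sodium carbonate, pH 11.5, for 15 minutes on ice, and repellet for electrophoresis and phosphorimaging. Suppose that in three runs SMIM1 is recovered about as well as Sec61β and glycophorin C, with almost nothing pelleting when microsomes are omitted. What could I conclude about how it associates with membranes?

You could conclude that SMIM1 behaves as an integral membrane protein, inserted into the ER bilayer. High salt removes electrostatically bound material, carbonate strips peripheral proteins, and SMIM1 would be surviving both as well as two established membrane-spanning proteins do. The nearly empty pellet without microsomes argues against its simply aggregating and sedimenting.

Could it just be trapped inside the vesicles? It would have to cross completely into the lumen and then stay enclosed through the wash. But 0.1 M carbonate at pH 11.5 opens microsomes into sheets and releases most of their soluble contents, so residual trapping would hardly give recovery matching your controls. Besides, SMIM1 has no cleavable signal peptide, and its one hydrophobic stretch, near the C-terminus, is just what would anchor it. I don't see a plausible route to a soluble luminal form.

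So I'd go ahead as planned. Orientation and insertion pathway are separate questions, but you could report that SMIM1 integrates into microsomes about as efficiently as Sec61β and glycophorin C.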